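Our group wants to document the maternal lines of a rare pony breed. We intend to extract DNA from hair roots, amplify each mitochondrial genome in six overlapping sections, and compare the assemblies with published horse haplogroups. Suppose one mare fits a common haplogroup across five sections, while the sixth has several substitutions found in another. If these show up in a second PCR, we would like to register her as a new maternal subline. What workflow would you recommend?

Make registration depend on a fresh test of the ordinary-looking sections as well. In human mtDNA assembled from separate PCRs, the one discordant section is usually wrong, but it can be the only one that matches the stock. It then reproduces perfectly while the remainder belongs to different DNA. That evidence is from humans, but horse genomes should not be presumed safe, so start with the same procedure and check it against this mare's stock.

1. Identify the two horse lineages that together account for her variants. Mark which section contains each unexpected substitution and each missing marker. A section that both gains one lineage's markers and loses the other's is especially suspicious.
2. Judge the conflicts using horse data, giving little weight to hotspots and none to unstable repeat lengths. Do not use a numerical cutoff from human work to clear her.
3. Open the raw reads at both ends of the sixth section. If it disagrees with a neighbor at a shared lineage marker, that points to different templates. Agreement helps little where the overlap has no markers.
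4. Return to the original hair extract and amplify the complete sixth section, with a no-template blank. Sequence through the overlaps, which may expose an incorrect neighbor.
5. From that same extract, amplify and sequence a stretch within the other five sections where the two lineages clearly differ. This matters most, because it directly tests the background on which your proposed subline rests.

If the substitutions disappear and the background holds, substitute the new section and record the common haplogroup. If the substitutions and the background both reproduce, go on to evaluate her as a possible new subline. If the new reads contradict the background, resequence her entire mitochondrial genome and base the registry entry on that result.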